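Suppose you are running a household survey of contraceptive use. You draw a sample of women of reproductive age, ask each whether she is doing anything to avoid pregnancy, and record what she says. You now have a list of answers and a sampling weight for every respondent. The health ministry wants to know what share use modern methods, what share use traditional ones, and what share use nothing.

The usual approach is to tabulate those answers, trusting that women will mention anything obtained from a clinic. Many do not. Asking by name can add anywhere from a few points to around ten to modern prevalence, and in some communities reported implant and injectable use doubles.

After your open question, therefore, take everyone through a description of each method she left out, including women who said no. Use the past month throughout and keep both sets of answers.

With your classification fixed, compute weighted shares for modern only, M, traditional only, T, and both, C. The modern gain from prompting is ΔM + ΔC. Under most-effective-method coding, the traditional gain is just ΔT, and you should expect it to be the smaller. Under any-use coding it becomes ΔT + ΔC, although modern gains can still rival it. Present both, and confirm that nonuse falls by ΔM + ΔT + ΔC.

Not every team finds this pattern, and prompted answers can overstate use. Try it locally, compare sites and interviewers, and ask when implants and injections were received.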